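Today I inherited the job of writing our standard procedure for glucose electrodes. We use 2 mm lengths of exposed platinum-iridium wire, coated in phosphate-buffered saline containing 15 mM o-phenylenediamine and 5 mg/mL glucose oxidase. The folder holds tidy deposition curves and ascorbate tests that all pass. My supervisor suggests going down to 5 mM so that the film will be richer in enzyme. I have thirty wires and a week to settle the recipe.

Sealing and enzyme loading are separate properties of these films, and nothing in the folder measures loading. Dilute monomer still makes a good barrier, but it can trap so little active enzyme that sensitivity drops by tens of times. Raising the enzyme-to-monomer ratio may therefore take us the wrong way, and 15 mM could already be too low.

My main comparison will be 300, 100, 15 and 5 mM monomer, all with 5 mg/mL enzyme. A fifth group will have 300 mM with 1 mg/mL, since enzyme is probably the safer thing to cut. A sixth will repeat that in distilled water, which seals more slowly but may reduce interference. I will skip potassium chloride, as it can roughly halve sensitivity. That gives five wires per group.

1. I will record each bare wire's ascorbate response, then coat it at +0.7 V versus saturated calomel for 15 minutes. I will not rank films by how fast the current decays, because that does not predict blocking.
2. I will run glucose toward saturation and fit current density to J = Jmax/(1 + KM/[glucose]), taking Jmax/KM as sensitivity. A small Jmax would suggest scarce active enzyme, and a large KM would suggest hindered access.
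3. I will divide the glucose slope by that wire's peroxide slope, hoping for about 2%. This separates an enzyme fault from a detection fault.
4. I will calculate coated over bare ascorbate current at 1 mM, expecting 0.1–0.3%, and repeat at lower levels because the response is nonlinear.
5. I will choose the recipe with the lowest ascorbate current relative to glucose current at 1 mM each.

Other groups have had mixed results with monomer concentration, so I need to see the direction on our own wires before arguing for a change. The procedure will require a glucose calibration for every batch and will note that long-term stability remains untested.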